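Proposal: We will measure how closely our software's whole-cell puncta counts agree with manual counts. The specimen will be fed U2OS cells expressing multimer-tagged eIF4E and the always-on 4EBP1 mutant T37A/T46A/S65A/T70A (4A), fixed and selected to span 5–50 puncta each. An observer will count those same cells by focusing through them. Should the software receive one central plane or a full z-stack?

Review: Puncta moving between slices would be the usual objection to stacks, but these cells are fixed.

The label "always-on" gave me pause, because disabled regulation is often only weakened. In flies, the repressor Gal80 can leave its target Gal4 partly active, probably through insufficient supply. Similarly, 4A can gain puncta upon mTORC1 inhibition, probably through additional sites. Evidence across labs is mixed, so those needing a maximum or counter-screen should test it, and consider alanines at all serines and threonines or across the RAIP motif.

Your cells may well be below maximum, but each is compared with itself, and twenty puncta are twenty whatever mTORC1 was doing. Take the stacks, since one plane misses puncta that the observer will count, and keep 4A as your specimen.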